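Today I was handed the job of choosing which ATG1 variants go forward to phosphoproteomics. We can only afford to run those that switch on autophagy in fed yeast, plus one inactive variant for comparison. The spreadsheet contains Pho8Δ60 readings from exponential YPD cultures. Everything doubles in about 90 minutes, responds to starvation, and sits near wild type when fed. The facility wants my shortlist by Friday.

I can't choose even the inactive comparator from this sheet. The assay measures a stock of activated enzyme, which growth keeps diluting. At steady state, signal above background is roughly flux × doubling time / ln 2, so these cells retain only about two hours' worth. A variant working at a fifth of the starvation rate would show around a tenth of a four-hour starvation increase. Equal growth rates won't rescue that small difference, and the starved controls reassure me only about cells that barely divide.

I'll split three log-phase cultures per strain, wild type included, at OD600 0.3, preferably in synthetic medium. One portion gets 200 mM fresh hydroxyurea and the other keeps growing. I'll follow OD and measure activity per milligram of protein at zero, four and eight hours.

Variants make my shortlist if they climb while treated wild type stays level and Sch9 Thr737 stays phosphorylated, showing active TORC1. My comparator must stay flat after arrest. This approach rests on one hyperactive Atg13 allele, so I'll also check that positives require Atg17 before we pay for spectra.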